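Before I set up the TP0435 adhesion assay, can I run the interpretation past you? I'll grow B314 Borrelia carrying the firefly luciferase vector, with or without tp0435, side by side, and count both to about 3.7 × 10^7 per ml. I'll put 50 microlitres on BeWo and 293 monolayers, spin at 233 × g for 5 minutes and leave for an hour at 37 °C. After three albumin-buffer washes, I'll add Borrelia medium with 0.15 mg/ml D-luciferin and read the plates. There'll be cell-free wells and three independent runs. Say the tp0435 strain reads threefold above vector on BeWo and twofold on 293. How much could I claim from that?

Firefly luciferase needs ATP as well as luciferin, so the light comes from living spirochetes left after washing. The mammalian cells contribute essentially none. You're adding about 1.9 million bacteria per well for each strain, and the spin brings both into contact with the monolayer equally. More light should therefore mean more bacteria retained.

What I'd ask is whether the tp0435 strain could simply be brighter per cell. To explain your result, it would have to give two to three times as much light. Yet these are the same host and reporter backbone, grown side by side and read in the same medium, and the burden of an extra lipoprotein would more likely dim it. One brightness factor also wouldn't produce different ratios on the two lines. A gap that large seems unlikely, and reading an aliquot of each inoculum would let you express the result as percent bound. Your cell-free wells will show whether sticking to plastic contributes.

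Provided those wells are low and the three runs agree, you can say that expressing TP0435 increases B314 attachment roughly threefold to BeWo cells and twofold to 293 cells under these conditions. That is good gain-of-function evidence for a role in adhesion. I'd describe it as enhanced binding to both lines, since three versus two is a slim basis for placental preference, and its contribution in T. pallidum itself remains an inference.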